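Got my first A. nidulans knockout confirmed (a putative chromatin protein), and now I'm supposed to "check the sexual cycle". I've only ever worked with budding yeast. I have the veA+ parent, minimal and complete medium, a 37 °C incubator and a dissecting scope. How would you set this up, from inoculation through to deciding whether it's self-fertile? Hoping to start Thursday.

A. nidulans is homothallic, so you need no mating partner. On Thursday, point-inoculate about 10,000 conidia in 5 µL onto thick plates (35 to 40 mL) of 1% glucose minimal medium, supplemented for any auxotrophies. Set up three plates each for knockout and parent, plus a backup set on complete medium. Conidia drift, so open one strain at a time.

Grow at 37 °C for two days, then tape the edges. Keep the plates in foil throughout, because darkness and restricted air usually favour sex.

Look under the scope on days 7, 10 and 14. Yellowish nests of Hülle cells appear first, followed by cleistothecia, dark spheres about 0.2 mm across. At day 14, pick ten per strain with a sterile needle, roll them clean on 3 to 4% agar and crush each in 100 µL of sterile water. Fertile ones release a red cloud of ascospores. Check a drop under a compound microscope, since barren ones can hold reddish granules. Plate tenfold dilutions on complete medium and count colonies after two days.

Plentiful, viable ascospores mean it is self-fertile, whereas shells alone can be barren. If only the parent fruits properly, wait another two weeks and repeat, ideally with an independent transformant, then complement to confirm the cause. In that repeat, add deep, untaped complete medium plates (40 to 45 mL per 9 cm dish) and search the colony edge, since the occasional mutant, such as an hmbB deletion, seems to need milder air restriction. If neither strain fruits, check supplements and light leaks.

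Streak both strains now so that you have fresh conidia, which take about three days.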